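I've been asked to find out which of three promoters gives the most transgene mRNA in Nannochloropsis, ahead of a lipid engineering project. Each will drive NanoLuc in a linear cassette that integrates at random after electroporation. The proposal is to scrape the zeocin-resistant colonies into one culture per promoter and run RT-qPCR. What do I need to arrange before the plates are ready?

The colonies will have been chosen for resistance alone, which doesn't tell me that they make NanoLuc. In Chlamydomonas, random integration often yields mostly non-expressers, though labs differ considerably, and RT-qPCR on those pools can miss real construct differences. Whether that carries over to Nannochloropsis is unknown, so I'll check before scraping.

I'll read luminescence from 96 random clones per promoter alongside the wild type. If positives are the majority in all three sets, I can try the scraped cultures and measure both light and mRNA.

If any set has only a minority, or light differs while mRNA doesn't, enrichment is the first thing to try. I'd screen about 160 colonies for every promoter, rank them by background-subtracted signal per unit of chlorophyll fluorescence, and retest the leading five. Equal cell numbers of those would supply DNase-treated RNA. With clean parental and no-reverse-transcriptase controls, I'd calculate 2^(−ΔΔCq) against a stable reference gene and our usual promoter. The lipid team would then get a ranking among the best expressers, plus each promoter's percentage of positive clones.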